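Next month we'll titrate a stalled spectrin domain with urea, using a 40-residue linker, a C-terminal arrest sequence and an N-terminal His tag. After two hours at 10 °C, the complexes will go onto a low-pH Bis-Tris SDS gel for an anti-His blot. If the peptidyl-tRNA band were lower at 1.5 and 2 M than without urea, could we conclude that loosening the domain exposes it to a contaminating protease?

That argument treats faster migration as lost mass, in a molecule that is only partly protein and has had a different incubation in each lane. Such molecules can change speed with their handling while the polypeptide stays whole, even under denaturing conditions.

Your band contains a tRNA as well as spectrin, and urea is the handling that varies. You could therefore infer both a protease and a folding event from full-length chains, and waste weeks repurifying them.

So the lower band would not establish cleavage. Peptidyl-tRNA can run ahead of its usual position after incubation in intermediate urea, despite SDS. Why it does so is unknown, and although it probably applies beyond the one protein examined, you need to test yours.

Take an aliquot from every tube at the end of the incubation, digest it with RNase A, and run it beside the untreated material. Chains that were really shortened should still run below the digested urea-free control. If all the digests instead reach the same free-chain position, the difference depended on the tRNA, and supports neither proteolysis nor unfolding. If differences remain, exclude incomplete digestion and gel distortion before pursuing a protease.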